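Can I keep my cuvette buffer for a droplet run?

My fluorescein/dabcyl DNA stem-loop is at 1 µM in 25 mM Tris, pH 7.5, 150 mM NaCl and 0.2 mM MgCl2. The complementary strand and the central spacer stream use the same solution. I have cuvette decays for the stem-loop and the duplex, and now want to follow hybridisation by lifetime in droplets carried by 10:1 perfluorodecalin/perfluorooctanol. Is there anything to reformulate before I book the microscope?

You can keep it. Reformulating matters when a low-salt buffer goes into this carrier, because a labelled hairpin's decay can then be distorted in droplets despite looking normal in a cuvette. You already have 150 mM NaCl, the recommended starting level, and none of your streams will dilute it.

Go ahead with the ordinary transfer controls. Check that stem-loop and duplex each reproduce their cuvette decays and stay unchanged along the channel. Then fit the reacting droplets as a mixture of those two fixed references, taking reaction time as distance divided by measured droplet speed.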